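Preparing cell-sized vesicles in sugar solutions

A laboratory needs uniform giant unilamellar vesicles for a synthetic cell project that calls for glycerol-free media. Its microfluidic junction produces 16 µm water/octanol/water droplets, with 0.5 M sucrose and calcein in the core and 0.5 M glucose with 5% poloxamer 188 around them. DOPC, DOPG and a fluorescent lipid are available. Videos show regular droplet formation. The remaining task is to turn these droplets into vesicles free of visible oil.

Begin by testing survival in a small batch. In the absence of glycerol, 5% poloxamer can rupture the membrane during dewetting, the separation of the octanol. Outcomes vary among laboratories from near-total loss to reliable production, and the cause of this variation is untested. Detached oil proves nothing, since rupture also releases it. Instead, label the membrane and count dye-filled vesicles.

If retention is good, no change is needed. If vesicles are scarce against a bright background, proceed as follows.

1. Most importantly, reduce poloxamer to 0.1% w/v outside and use 0.02% inside.

2. Dissolve 2:1 DOPG:DOPC in octanol at 25 mg/mL. Less charge demands more lipid: allow roughly 15 mg/mL at 67% DOPG, or 35 mg/mL at 33%.

3. Confine the droplets so that diameter divided by channel height is about 1.2. Here, that means a height near 13 µm.

4. Hold mean speed, total flow divided by cross-section, near 1 mm/s. A channel 600 µm wide then carries about 28 µL/h. For greater output, widen it, as fast flow impedes dewetting.

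5. Provide 30 seconds of residence, or about 30 mm. Dewetting time, the distance to full conversion divided by speed, should be around 10 seconds or less.

6. Treat lingering oil caps with more lipid or charge first, then with one minute at 2,000 × g. Spinning roughly doubles size variation, and hard spins break vesicles.

7. Recount, and establish unilamellarity by comparing calcein release with and without α-hemolysin.

Salt near 100 mM may stall dewetting despite centrifugation. In that event, try a POPC-based mixture containing about 20% cholesterol and 30% anionic lipid, substitute DPPC for about 60% of the POPC, and centrifuge.

These values derive from one apparatus and a narrow range of lipids. The 0.1% level is a working point to verify locally and may not be the optimum.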